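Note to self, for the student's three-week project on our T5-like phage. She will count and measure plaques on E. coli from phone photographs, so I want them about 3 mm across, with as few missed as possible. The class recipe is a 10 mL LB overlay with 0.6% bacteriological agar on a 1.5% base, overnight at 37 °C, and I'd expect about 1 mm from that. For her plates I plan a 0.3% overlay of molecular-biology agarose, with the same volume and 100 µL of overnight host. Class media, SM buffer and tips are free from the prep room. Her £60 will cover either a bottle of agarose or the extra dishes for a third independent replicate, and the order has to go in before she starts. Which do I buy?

The proposed overlay changes both the concentration and the gelling agent, and only the second costs money. Lowering the concentration is the usual way to enlarge plaques, because a looser gel lets a large tailed phage diffuse farther before the lawn stops growing. That can be had free by mixing molten class overlay with an equal volume of warm LB.

The question is therefore what agarose adds. Its reputation in plaque assays comes largely from animal viruses, some of which are inhibited by the sulfated polysaccharides in agar. T5-like phages routinely form plaques in ordinary agar, and nothing stated suggests inhibition here. An expected diameter of 1 mm is unremarkable for a large phage at 0.6%. Agarose also generally makes a firmer gel weight for weight, so it cannot be assumed to give larger plaques at the same percentage. Its clarity could help photography, but the lawn supplies most of the turbidity, and plaques of a few millimetres should show well against a dark background.

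The better argument for agarose is mechanical, since 0.3% agar is barely set and 10 mL could slide or smear. On a firm base, however, such overlays are generally workable when incubated lid up and kept level. Neither material guarantees 3 mm, and somewhat smaller plaques would still be measurable. By contrast, nothing free replaces the third replicate, without which her estimate of variation between experiments would rest on just two runs.

Buy the dishes, and use class agar diluted to 0.3%. Before she starts, photograph one overnight comparison of 0.3%, 0.4% and the class recipe at the same phage dilution, moving to 0.4% if the softest layer smears or gives lower counts. Confidence is high in the purchase and in some enlargement, but only moderate in reaching the full 3 mm.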